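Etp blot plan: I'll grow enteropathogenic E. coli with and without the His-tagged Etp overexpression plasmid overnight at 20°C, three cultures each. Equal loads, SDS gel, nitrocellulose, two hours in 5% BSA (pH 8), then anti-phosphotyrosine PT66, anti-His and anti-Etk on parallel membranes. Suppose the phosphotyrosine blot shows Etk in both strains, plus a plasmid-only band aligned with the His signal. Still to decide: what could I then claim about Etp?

Etp is a phosphotyrosine phosphatase, so it is fair to ask whether the band could be phosphate caught during catalysis. That intermediate is a short-lived phosphocysteine, though, which is unlikely to survive sample preparation or be recognised by PT66. Bound substrates would separate from Etp in SDS, and Etk runs far above this small protein.

An abundant overexpressed protein can also pick up antibody nonspecifically. That would have to account for the whole band to change the reading. PT66 is a well-established phosphotyrosine antibody, BSA is the appropriate block, and a blot showing just Etk and one extra band would argue against general stickiness. I think this is the less likely explanation, although phosphatase treatment of a duplicate membrane or competition with free phosphotyrosine would settle it. A different phosphoprotein that both depends on the plasmid and migrates exactly with His-Etp is less likely still.

You could therefore claim that His-tagged Etp is recognised by anti-phosphotyrosine antibody, indicating that it is tyrosine-phosphorylated when overexpressed in enteropathogenic E. coli at 20°C. Being a phosphatase does not prevent it from being a kinase substrate, and the Etk band provides an internal positive control. The missing band in the plasmid-free strain may simply reflect low native abundance. The blot would not establish the site, the fraction modified, any effect on activity or that Etk is the kinase. Tyrosine-to-phenylalanine substitutions or mass spectrometry would locate the site, and an etk deletion would test dependence on Etk.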